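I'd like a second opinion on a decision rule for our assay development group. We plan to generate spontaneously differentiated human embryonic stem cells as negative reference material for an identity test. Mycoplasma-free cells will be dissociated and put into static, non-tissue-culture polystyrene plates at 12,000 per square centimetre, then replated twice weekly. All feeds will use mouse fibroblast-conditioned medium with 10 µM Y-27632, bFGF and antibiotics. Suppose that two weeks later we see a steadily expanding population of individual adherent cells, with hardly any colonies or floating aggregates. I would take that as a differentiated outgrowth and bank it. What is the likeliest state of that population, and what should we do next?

The proposed rule treats loss of colony morphology as loss of pluripotency, so I first ask what in this culture would drive differentiation. Fibroblast-conditioned medium with bFGF is a standard way to maintain human embryonic stem cells. Untreated plastic would normally force them into aggregates, but here they have attached and hardly any aggregates have formed.

Attachment need not mean that they have changed identity. Conditioned medium contains secreted matrix proteins that can adsorb to polystyrene. Continuous Y-27632 lets dissociated cells survive, encourages spreading and reduces the contractility that helps make colonies compact. Low density and twice-weekly replating further limit colony formation. Undifferentiated cells could therefore look scattered and rather mesenchymal under exactly these conditions.

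Could they be carried-over mouse feeders? Inactivated feeders would not expand steadily. A differentiated mesenchymal outgrowth is possible, but it would have to take over within two weeks despite continuous support for self-renewal. Selection of a culture-adapted variant is also possible, though such cells usually retain pluripotency markers and would be equally unsuitable as a negative reference.

My expectation is that the population is still largely undifferentiated and probably pluripotent. I am moderately confident of that, and very confident that appearance cannot justify banking it as negative material. I would hold the bank and measure OCT4 with TRA-1-60 by flow cytometry alongside the starting cells. If they remain positive, as I expect, make the reference by differentiating cells in serum-containing medium without conditioned medium, bFGF or continued Y-27632, and bank only once that same assay shows marker loss.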